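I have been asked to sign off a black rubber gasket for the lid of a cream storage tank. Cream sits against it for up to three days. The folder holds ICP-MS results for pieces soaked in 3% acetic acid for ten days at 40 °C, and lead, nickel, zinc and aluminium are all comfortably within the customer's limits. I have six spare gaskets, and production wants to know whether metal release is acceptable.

Before signing, I need to soak fresh pieces in 50% ethanol, the usual stand-in for dairy foods. Acid feels like the harshest choice for metals, but some elastomers give up far more lead or nickel to ethanol. For lead the gap can exceed a hundredfold, so my comfortable margin settles nothing about cream.

I'll match the existing conditions: replicate pieces in polypropylene tubes, 2 mL per cm² including cut edges, and ten days at 40 °C. An overnight soak could miss lead that emerges later. Afterwards I'll spike the liquid with ruthenium, dilute tenfold with 3.5% nitric acid, sonicate at 70 °C for 90 minutes to remove ethanol, restore the volume and run the ICP-MS. Ethanol blanks will go through everything and provide their own quantification limits.

Then I'll compare each element's higher result with its limit. The acid figures still count, since zinc and aluminium usually peak there. Meanwhile, dairy use stays marked as untested. How closely ethanol mimics dairy foods for rubber is unsettled, so I'd confirm a failure in cream.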